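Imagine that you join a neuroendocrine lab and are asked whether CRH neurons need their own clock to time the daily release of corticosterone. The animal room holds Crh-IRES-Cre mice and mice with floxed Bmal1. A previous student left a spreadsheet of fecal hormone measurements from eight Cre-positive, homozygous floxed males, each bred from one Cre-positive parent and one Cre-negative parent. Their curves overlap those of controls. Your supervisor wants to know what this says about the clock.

Such curves arise when CRH neurons drive the pituitary, the adrenals respond, and hormone metabolites reach the feces. If those neurons keep BMAL1, the rhythm carries on. These mice have one Cre copy, which can leave the protein in paraventricular CRH neurons, presumably through incomplete recombination. You need two copies to test the question.

First, cross the driver to Bmal1(fl/fl). Second, cross double heterozygotes to Bmal1(fl/fl) and keep Crh(Cre/+); Bmal1(fl/fl) pups. Third, intercross those. A quarter will be Cre/Cre knockouts, and the rest are controls. Genotype both wild-type and knock-in Crh alleles, because detecting Cre does not count copies.

You were taught to keep Cre heterozygous to avoid side effects. Handle that concern by raising Crh(Cre/Cre); Bmal1(+/+) controls. Avoid homozygosity if they are abnormal or the insertion disables its host gene. Pool control genotypes only if they retain BMAL1 and have similar rhythms.

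The evidence is slim, comes from males, and varies between labs, so verify deletion before expanding. Give intraventricular colchicine 24 hours before perfusion and co-stain CRH and BMAL1 at both Cre doses. Knockouts should have normal CRH neuron counts and lose BMAL1 there, while neighboring cells and the suprachiasmatic nucleus retain it.

Next, habituate the mice for a week and switch to constant darkness, since light cycles can drive these neurons without a clock. Wait one day, then collect feces in four-hour bins for three days.

For each mouse and day, divide mean corticosterone at circadian times 10–18 by the mean at 22–6, with 12 as subjective dusk. Apply a Rayleigh test to peak times, since averaging makes scattered peaks look flat. Expect about half the normal amplitude, with poorly timed peaks and unchanged troughs.

Finally, remember that this cross reaches CRH cells elsewhere. A claim about the paraventricular nucleus alone requires local manipulation.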